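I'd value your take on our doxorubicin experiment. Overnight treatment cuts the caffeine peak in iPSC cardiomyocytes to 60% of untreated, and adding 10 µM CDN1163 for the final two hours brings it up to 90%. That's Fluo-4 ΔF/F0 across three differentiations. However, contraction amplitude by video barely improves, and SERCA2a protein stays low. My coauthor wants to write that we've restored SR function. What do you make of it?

I think "restored SR function" goes too far. You could write that CDN1163 "partially restored caffeine-evoked calcium release, consistent with improved SR calcium loading." Caffeine tests the size of the store, which can recover while release and reuptake during each beat remain poor.

Low SERCA2a protein is no contradiction, because two hours with an activator should stimulate the remaining pumps without replacing them. The weak contraction most likely reflects doxorubicin damage to myofilaments or mitochondria, although impaired triggered release could also explain it.

First check raw F0, since a lower baseline after CDN1163 would inflate ΔF/F0, and confirm that the effect holds in each differentiation. Compare caffeine half-decay with and without CDN1163 too, since it can slow calcium clearance in HL-1 cells, possibly through NCX. That may not apply to your cells, but marked slowing would mean some of the peak's recovery could reflect reduced extrusion.

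Then record calcium transients and contraction during pacing at 1 and 2 Hz, in untreated and doxorubicin cells, each with and without CDN1163. Use Fura-2 if possible, and measure diastolic calcium, amplitude and decay. Finish with caffeine in each group, because subtracting its decay rate constant from the paced one estimates SERCA's contribution.

If paced transients and uptake recover while contraction stays weak, your coauthor has a good case, and α-actinin staining would be the next step to look for sarcomere damage. If transients remain small despite a refilled store, look at L-type current and RyR2 coupling. If you need to submit now, use the narrower wording and report the contraction result alongside it.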